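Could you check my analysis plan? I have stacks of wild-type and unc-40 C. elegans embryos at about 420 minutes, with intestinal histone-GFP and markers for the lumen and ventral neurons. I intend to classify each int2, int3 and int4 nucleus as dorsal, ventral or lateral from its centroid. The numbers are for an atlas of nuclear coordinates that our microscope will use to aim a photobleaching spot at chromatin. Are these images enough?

Use the centroids as planned, with the images you already have. Your atlas needs to say where the chromatin is, and histone-GFP shows that directly.

Nuclear positions cause trouble in these rings when they stand in for cell rotation. A left/right cell pair can hold its nuclei dorsally and ventrally, so a rotation study needs membrane-labelled boundaries scored against the midlines. Your bleaching spot, however, has to reach the nucleus whichever way the surrounding cell lies.

Segment the nuclei in three dimensions, using the correct z spacing. In each transverse plane, take the lumen as the origin and the direction of the ventral neurons as ventral. Record each centroid's angle, its distance from the lumen and its position along the gut. Apply the same dorsal, ventral and lateral sectors to both genotypes, and keep the raw coordinates for aiming.

Match the embryos by stage and report the spread for each genotype, since that sets how widely the microscope must search. Label the result as nuclear position.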